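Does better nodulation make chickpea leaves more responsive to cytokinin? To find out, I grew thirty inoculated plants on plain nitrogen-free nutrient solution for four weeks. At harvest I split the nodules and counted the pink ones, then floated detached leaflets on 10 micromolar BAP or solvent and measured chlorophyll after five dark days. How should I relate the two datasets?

Use your pink counts as they are. Chickpea roots grown with cytokinin can develop pink pseudonodules lacking rhizobia, which makes stained sections necessary. Your BAP touched only detached leaflets, so ordinary colour scoring applies.

For each plant, subtract chlorophyll in its solvent leaflets from chlorophyll in its BAP leaflets. Plot that difference against pink nodule number and, if the trend is roughly linear, report the regression slope with its confidence interval. Treat each plant as one replicate, and describe any relationship as an association, since plant vigour could influence both measurements.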